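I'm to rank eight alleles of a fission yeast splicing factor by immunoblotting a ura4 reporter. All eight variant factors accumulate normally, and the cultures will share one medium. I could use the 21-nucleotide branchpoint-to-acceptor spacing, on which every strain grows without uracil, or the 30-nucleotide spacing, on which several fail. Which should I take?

Unstable variants would be the obvious worry, but these all accumulate normally.

I'm tempted to let a downstream outcome choose for me, though such outcomes can be complete when most of the activity is gone. Badly impaired bacterial sensor kinases can still drive a full reporter response in cells, and only direct enzyme assays expose them.

Growth is my downstream outcome. At 21 it may hide just the differences I want. At 30, even the growers may have barely detectable Ura4, and I'd score unlike alleles as tied.

The construct that discriminates on plates is often too weak for blots, so I'll take 21. First I'll test it beside 12 and 16, in wild type and an allele that fails at 30, looking for a solid band that clearly drops in the mutant. I'll rank all eight at whichever spacing does that best, and save 30 for spot tests.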